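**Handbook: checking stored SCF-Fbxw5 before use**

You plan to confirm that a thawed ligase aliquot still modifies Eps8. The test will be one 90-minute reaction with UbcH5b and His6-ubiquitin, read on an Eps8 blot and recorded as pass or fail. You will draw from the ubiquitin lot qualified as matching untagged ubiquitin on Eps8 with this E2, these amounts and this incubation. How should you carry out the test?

Use the His6-ubiquitin as usual. Tagged ubiquitin is a concern when you rank substrates or dismiss a weak one, since SCF-Fbxw5 modifies MCAK much more slowly with it than with untagged ubiquitin. Here the lot already matches untagged ubiquitin in the very endpoint you will read, and you are making no claim about rates.

1. **Record the ubiquitin lot number.** The qualification belongs to that stock, and the entry ties your result to it.

2. **Prepare one mix of Eps8, E1, UbcH5b and His6-ubiquitin at the amounts on the qualification sheet.** Keeping those amounts ensures that the established match applies to today's reaction.

3. **Divide the mix among three tubes.** Add the thawed ligase to the first, a working reference ligase to the second and buffer to the third. The reference shows that the shared reagents work, while the buffer tube reveals any bands that form without ligase.

4. **Start with ATP and incubate for 90 minutes at the qualified temperature.** Agreement between the two ubiquitins is known for this endpoint, so keep to the full time.

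5. **Stop with SDS sample buffer and blot for Eps8 on one membrane.** Probing for the substrate distinguishes its products from ubiquitin attached to the enzymes, and sharing a membrane keeps the exposure equal.

6. **Read the controls first.** Expect a ladder with the reference and none with buffer. If either control fails, fix the assay before judging the aliquot.

7. **Record the verdict.** No parallel reaction with untagged ubiquitin is needed, as it would only repeat the qualification. Pass the aliquot if it gives a clear ladder like the reference, and otherwise thaw another.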